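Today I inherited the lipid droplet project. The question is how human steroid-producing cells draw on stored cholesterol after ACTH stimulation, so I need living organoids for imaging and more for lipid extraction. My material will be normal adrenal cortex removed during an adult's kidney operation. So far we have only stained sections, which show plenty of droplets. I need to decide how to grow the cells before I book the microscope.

Most people would start with Matrigel domes, which would also hold things still for imaging. But embedded adult adrenal cells grow adherently, and I could lose most when splitting. They build organoids by clustering, and gel probably keeps them apart.

I'll therefore put about 30,000 cells into each Pluronic-coated well of a 24-well plate, in growth medium alone, and retain the floating clusters when feeding every three days. I'll harvest by passage three, before growth fades. Other matrices remain an open question, so I'll check recovery on leftover cells before adopting one.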